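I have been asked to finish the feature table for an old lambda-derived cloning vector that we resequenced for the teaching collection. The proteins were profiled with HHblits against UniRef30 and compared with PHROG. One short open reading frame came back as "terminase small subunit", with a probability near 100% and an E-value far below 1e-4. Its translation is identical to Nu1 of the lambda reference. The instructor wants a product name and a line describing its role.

Can I just copy the name? A strong score only places a protein in a family. If the family was misnamed, every member inherits the mistake. That probably happened to phrog_800 in the September 2021 release. It is called a small terminase, but in Kuttervirus it lies far from the real terminase pair, sits among nucleotide metabolism genes and matches deoxynucleoside kinase structures. That combination justifies overriding a label whatever the score, though the kinase activity remains inferred.

The danger arises when the family name is my only ground for the function. Here the protein is identical to lambda Nu1, whose role as the small terminase subunit was established by genetics and biochemistry. That knowledge does not depend on how anyone named a PHROG family, so the ordinary annotation is right.

I will finish it in the usual way.

1. I accept the family assignment, since it clears the cutoffs of at least 80% probability and an E-value of at most 1e-4.
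2. As I proofread the table, I will look for repeated entries, as I would for any genome. I expect one small subunit.
3. I do not need a pdb70 search to settle this entry. A fold match would add nothing to identity with an experimentally characterized protein.
4. I will take the coordinates from our assembly and check them against the reference map, where Nu1 lies just before gene A, which encodes the large subunit.
5. I will keep the label and record the database release and the identity to Nu1 as evidence.

The product is "terminase small subunit Nu1". My line for the instructor will say that it recognizes the cos site and works with the large subunit to package DNA into the head. There is nothing to override, and the entry needs no "putative".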